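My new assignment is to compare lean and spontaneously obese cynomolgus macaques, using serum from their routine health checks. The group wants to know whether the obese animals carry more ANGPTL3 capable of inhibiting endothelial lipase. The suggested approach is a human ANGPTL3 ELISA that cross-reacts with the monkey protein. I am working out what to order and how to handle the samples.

I need to know which forms I am counting. ANGPTL3 must trimerise to inhibit this lipase in vitro. In healthy humans, serum holds mainly full-length monomer, probably inactive, and the total reading far exceeds the trimer reading. That finding is from people, so I have to test whether it extends to macaques. A denaturing blot would not tell me, and neither would cell-made protein, which is mostly trimer.

1. I will build a sandwich with one monoclonal on both sides. Once captured, a monomer has no epitope left for detection. My starting point is biotinylated 1G12 and ruthenium-labelled 1G12 on streptavidin Meso Scale Discovery plates, provided that clone binds macaque ANGPTL3.
2. I will validate whichever clone I choose by spiking separate portions of monkey serum with wild-type trimer and the L124A monomer, confirming the size of any macaque versions. After size fractionation, both should raise total ANGPTL3, in different peaks. Only wild type should clearly lift the same-antibody signal. Otherwise I fix the reagents before continuing.
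3. I will calibrate with verified macaque trimer and ask for the same fasting interval in every animal.
4. I will measure ANGPTL3/8 separately, with an assay checked for this species, since the complex rivals trimer as an inhibitor.
5. Before using stored samples, I will compare stored serum with plasma assayed immediately from the same draw, checking recovery of added trimer. A higher trimer share in plasma means switching to fresh plasma.
6. I will run the ELISA and trimer assay on unspiked sera from both lean and obese animals, using one trimer calibrator. Obesity might alter the share, so both groups must be represented.

If the assays agree, I will keep the ELISA. If it reads much higher, whether from monomer or fragments, I will compare the groups on trimers and ANGPTL3/8.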